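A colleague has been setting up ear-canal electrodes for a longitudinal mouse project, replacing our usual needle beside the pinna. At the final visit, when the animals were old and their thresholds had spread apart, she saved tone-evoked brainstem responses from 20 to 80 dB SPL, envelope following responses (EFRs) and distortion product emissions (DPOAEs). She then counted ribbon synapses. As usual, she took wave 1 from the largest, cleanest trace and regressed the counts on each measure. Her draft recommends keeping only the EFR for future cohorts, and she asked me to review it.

The recommendation is premature, because the brainstem response was judged only at 80 dB SPL. When age has thinned synapses throughout the cochlea, wave 1 at 60 dB SPL is generally the better predictor, even with differing outer hair cell function. The gain is around half a synapse per inner hair cell, enough to draw about level with the best EFR. Moving the electrode changes the recorded amplitude, but it does not change which fibers a loud tone excites.

I would ask for these revisions.

First, measure wave 1 in the saved 60 dB traces. Verify that it is readable in the poorest ears, and plan more averages next time if it is marginal. Keep 70 and 80 as separate candidates. Growth slopes are unlikely to help.

Second, fit count = b0 + b1 × amplitude + b2 × DPOAE, pairing each frequency with its cochlear place and deriving fresh coefficients for this electrode. Either emission threshold or emission level at L2 = 40 dB SPL will serve. Wave 1 barely needs that term, whereas the EFR model should keep it.

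Third, confirm that the EFR used a 70 dB SPL carrier with full-depth, 1000 Hz rectangular modulation and a 25% duty cycle. Its predictor should be 20 log10 of the summed amplitudes at the first five multiples of 1000 Hz, with no noise-floor normalization.

Fourth, rerun the comparison with repeated ten-fold cross-validation, assigning whole animals to folds and choosing the level from training data alone. Report root-mean-square errors, require improvement on intercept-only and DPOAE-only fits, and check residuals against threshold, frequency and any exposure history.

The evidence favoring 60 is narrow, so this reanalysis should decide the matter for her setup. The draft should also avoid claiming that either measure is specific to synapses or that the calibration covers recent noise injury.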